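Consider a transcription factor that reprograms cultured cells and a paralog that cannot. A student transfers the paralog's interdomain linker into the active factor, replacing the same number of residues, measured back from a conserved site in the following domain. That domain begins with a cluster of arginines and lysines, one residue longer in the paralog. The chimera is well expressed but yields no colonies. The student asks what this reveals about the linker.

**1. What would a quick conclusion get wrong?**

It would call the linker indispensable when two elements have changed. Counting backward placed the first residue of the donor's cluster in the insert, adding a charge beside the DNA-binding element. Such an addition may make a partly active protein appear dead.

**2. Where should the cuts go?**

The first follows the upstream domain's last structurally equivalent residue. For the second, align the whole clusters at both edges, allowing a gap within the shorter. Leave the donor just before its cluster and enter the recipient at the start of its own. Verify both joins. Preserving the recipient's exact cluster takes priority over preserving total length.

**3. How can the student establish what the linker does?**

The student should assay wild type and chimeras with and without the disputed residue at equal expression, attributing only the persistent loss to the linker. A neutral residue at that position helps distinguish charge from spacing. These controls matter because the evidence covers only one paralog pair and leaves the mechanism unresolved.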